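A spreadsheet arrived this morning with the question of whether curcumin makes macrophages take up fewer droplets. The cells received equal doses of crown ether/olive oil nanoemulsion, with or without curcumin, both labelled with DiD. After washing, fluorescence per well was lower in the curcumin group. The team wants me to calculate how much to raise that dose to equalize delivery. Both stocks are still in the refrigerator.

Any dose adjustment assumes I know the signal per amount of emulsion. I expect the curcumin stock to be dimmer before it touches a cell, because curcumin suppresses DiD in shared droplets despite their widely separated spectra. Raising the dose could compensate for an uptake deficit that does not exist.

First I'll verify that the stocks match in dye, oil, cosolvent and processing. Then I'll resuspend them and measure triplicate twofold water dilutions, neat through 1:16, at 644/665 nm with one gain setting. Each dilution gives R = (loaded − blank)/(drug-free − blank).

If R is steady, my provisional relative uptake is the background-subtracted cellular signal ratio, loaded over control, divided by R. A cellular ratio equal to R could be explained entirely by dimming. Brightness may change inside cells, so I won't alter doses on that correction alone.

I'll request a repeat with DiR, a close relative that curcumin leaves essentially undimmed. That preference has little replication behind it, so matched DiR emulsions must first give R of 1 within batch-to-batch variation.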